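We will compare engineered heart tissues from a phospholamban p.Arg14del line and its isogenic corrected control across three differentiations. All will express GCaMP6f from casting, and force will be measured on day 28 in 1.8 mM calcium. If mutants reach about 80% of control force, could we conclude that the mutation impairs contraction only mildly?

Most reviewers would ask about genetic background, but your isogenic control answers that. My concern is that both groups live for weeks with a probe that binds part of the machinery under test. Binding can change function while cells appear healthy. The live-cell stain SiR-actin, for instance, can distort HeLa cells, probably by stabilising their actin filaments, even as they divide on schedule.

Your probe binds calcium, whose handling is what this mutation disturbs. The outcome couldn't be guessed from the stain: GCaMP6f slightly weakens controls but strengthens these mutants, probably by easing calcium-driven stress. Your 80% could thus come from tissue that would otherwise manage about half of control force. That figure comes from one patient background and cannot serve as a correction.

You could claim only a deficit during sensor expression, possibly a large underestimate, because the sensor can partly treat this disease. Please divide each differentiation of both lines into untransduced, empty-vector and GCaMP6f arms, with vector doses matched. Test the genotype-by-vector interaction on log force, allowing for batch, and judge the mutation's severity from the untransduced pair.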